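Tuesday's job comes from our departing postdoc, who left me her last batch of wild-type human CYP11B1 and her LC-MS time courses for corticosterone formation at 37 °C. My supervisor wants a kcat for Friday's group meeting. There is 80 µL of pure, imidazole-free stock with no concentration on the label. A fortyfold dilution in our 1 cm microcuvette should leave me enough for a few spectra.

I'll saturate the ferric enzyme with 400 µM 11-deoxycorticosterone and read it without any reductant. Once the peak sits cleanly near 392 nm, my stock in µM is A393 × 40 / 0.096.

Our usual CO difference reading would come out low and exaggerate Friday's kcat, because dithionite reduces only part of this enzyme, however much steroid I add.

For confirmation, I'll make the reduced CO complex in another aliquot, swapping the steroid for 5 mM Cymal-5. I'll trust that reading only if the absolute spectrum shows the 392 nm band giving way entirely to 448 nm.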